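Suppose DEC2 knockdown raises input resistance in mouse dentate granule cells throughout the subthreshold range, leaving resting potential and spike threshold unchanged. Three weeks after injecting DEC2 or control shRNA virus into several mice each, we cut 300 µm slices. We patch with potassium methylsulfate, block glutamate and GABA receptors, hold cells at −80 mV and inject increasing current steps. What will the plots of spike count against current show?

A current step depolarises a cell by roughly the current multiplied by its input resistance, and the cell fires when that depolarisation reaches threshold. With synaptic receptors blocked, we are measuring this intrinsic response. Both groups start at −80 mV and share a threshold, so they have the same voltage gap to cross, and the knockdown cells need less current to cross it.

Could holding at −80 mV create the difference? It would have to shift channel availability substantially or conceal different resting potentials. However, mature granule cells naturally rest near −80 mV, the groups rest at the same voltage, and the resistance increase spans the subthreshold range, so we would expect the same ordering from rest.

The knockdown curve will therefore lie to the left of the control curve, with a lower rheobase and more spikes at a given current over the rising portion. For illustration, a 25% rise in resistance would lower rheobase by roughly 20%. The curves may converge at the strongest steps as firing saturates.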